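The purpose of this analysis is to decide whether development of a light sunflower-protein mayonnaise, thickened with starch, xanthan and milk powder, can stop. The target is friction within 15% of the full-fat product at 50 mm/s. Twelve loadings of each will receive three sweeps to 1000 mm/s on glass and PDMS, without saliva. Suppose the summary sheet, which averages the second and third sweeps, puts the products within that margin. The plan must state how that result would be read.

Most analysts would sign off the recipe, regarding the omitted sweep as running-in. That conclusion would be premature. With these mayonnaises, repeated sweeping can lower friction proportionally more in the light product, so a real initial gap can almost vanish from the summary. Adding the first sweep to the average would still dilute that gap.

We will therefore retrieve every curve and average the readings at 50 mm/s across loadings, separately for each product and sweep number. For each sweep, the percentage gap will be 100 × (light mean − full-fat mean) / full-fat mean. Each mean rests on twelve loadings, and the thirty-six sweeps will never be counted as independent.

We will then plot friction by sweep number and loading order. If only the first loading on new pins differs, we will try preconditioning and measure again. A first-sweep gap that returns on reloading will stay in the assessment, although its importance in the mouth is unknown.

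The target will be considered met if all three gaps, allowing for replicate scatter, lie within 15%. If only the later ones do, we will record a match after working and withhold sign-off.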